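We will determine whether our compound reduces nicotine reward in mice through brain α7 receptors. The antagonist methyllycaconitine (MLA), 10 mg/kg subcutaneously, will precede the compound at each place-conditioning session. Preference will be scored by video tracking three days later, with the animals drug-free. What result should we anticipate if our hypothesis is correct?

Review: Sedation during scoring is the obvious concern, but the drug-free test answers it.

I am more troubled that the blocker must penetrate a guarded compartment. When little gets in, the contribution of whatever lies inside is underestimated. Coarse cellulose powders, for instance, can yield too little sugar on analysis, probably because the digesting acid is slow to enter them. Here the blood–brain barrier restricts MLA, so you could see no reversal and reject a correct hypothesis.

Your dose may occupy only around 16% of brain α7 receptors, which would make that outcome uninterpretable. Experience elsewhere is mixed, so please measure occupancy at your conditioning time, in about four mice per dose, and let that determine the blocker. NS-6740 can achieve roughly 98% at 10 mg/kg subcutaneously. Predict reversal only with a nearly saturating blocker that stops a known α7 agonist and does not itself shift preference.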